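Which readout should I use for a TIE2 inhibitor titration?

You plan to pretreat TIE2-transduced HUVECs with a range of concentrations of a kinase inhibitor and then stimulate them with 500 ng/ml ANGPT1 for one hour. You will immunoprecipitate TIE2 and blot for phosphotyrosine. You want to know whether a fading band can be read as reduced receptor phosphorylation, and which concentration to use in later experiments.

The blot is suitable. A faint band can mislead when you are deciding whether a weakly blotting ligand has any activity. Mouse Angpt4, for example, reads low in these cells yet activates TIE2 at cell-cell junctions, and so calls for imaging. Your stimulus is ANGPT1, which gives a clear blot signal against which a decrease can be measured.

1. Prepare equally confluent dishes for vehicle alone, vehicle plus ANGPT1, and ANGPT1 with each inhibitor concentration. Keep the amount of solvent constant.
2. Pretreat all dishes for the same length of time. Add ANGPT1 at 500 ng/ml for one hour, leaving the inhibitor present.
3. Inspect the monolayers, and exclude concentrations that detach or kill the cells.
4. Wash with ice-cold buffer and lyse in the presence of protease and tyrosine phosphatase inhibitors.
5. Immunoprecipitate TIE2 from equal quantities of cleared lysate. Run both vehicle controls on every gel.
6. Probe for phosphotyrosine and total TIE2, keeping exposures within the linear range. For each lane, calculate R as the phosphotyrosine signal divided by the total TIE2 signal.
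7. Calculate the percentage of the response remaining as 100 × (R with inhibitor − R unstimulated) / (R with ANGPT1 alone − R unstimulated). Plot this against concentration, using independent repeats.

If ANGPT1 alone gives no clear increase, check the ligand stock, the phosphatase inhibitors and receptor expression, and rerun the experiment. If total TIE2 drops along with phosphotyrosine, check for poor recovery or receptor loss before attributing the change to kinase inhibition.

When the ANGPT1 control is strong and total TIE2 is steady, read a dose-dependent fall in R as inhibition of TIE2 phosphorylation. Run the blot as planned, and choose the lowest concentration that gives the suppression you need while leaving the monolayer healthy.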